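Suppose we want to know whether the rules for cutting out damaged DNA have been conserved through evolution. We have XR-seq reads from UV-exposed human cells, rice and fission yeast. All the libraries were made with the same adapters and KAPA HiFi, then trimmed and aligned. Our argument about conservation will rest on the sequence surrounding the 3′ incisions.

Most people would make three logos and take any shared motif as ancestral. But these libraries also share a preparation. KAPA HiFi can copy fragments that never received a 3′ adapter, starting from a primer bound to adapter-like bases in the insert. Once those bases are trimmed, the apparent incision sits too close to the damage, with the adapter's opening bases just downstream. That can happen in any species.

Work through each organism separately. Group reads by length, and look up the next three genomic bases in each read's direction. What proportion match the first three of the adapter? Divide by chance, which you get by multiplying the three background base frequencies for that organism.

Where the ratio is elevated, particularly among short reads, remove the matching reads across all lengths. Remove matching background positions as well, or your filter will produce a seemingly conserved avoidance.

Some excess of two-base matches may survive. Removing those costs many good reads for little benefit, so keep them, but distrust any motif that still resembles the adapter. Only then compare species.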